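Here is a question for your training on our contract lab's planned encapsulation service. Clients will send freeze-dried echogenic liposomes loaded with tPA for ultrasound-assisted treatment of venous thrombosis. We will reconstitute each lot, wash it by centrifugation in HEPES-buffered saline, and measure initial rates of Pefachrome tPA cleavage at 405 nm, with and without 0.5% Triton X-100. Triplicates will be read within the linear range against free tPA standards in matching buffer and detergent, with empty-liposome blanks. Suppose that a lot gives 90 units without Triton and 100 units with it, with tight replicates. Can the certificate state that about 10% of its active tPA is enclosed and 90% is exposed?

To get from 90 and 100 units to 10% enclosed, we need the rates to be proportional to active enzyme, Triton to release everything without changing its activity, and enclosed enzyme to be silent until we add detergent. The linear range covers the first requirement, and the blanks account for turbidity. Triton at 0.5% should dissolve ordinary assay amounts of lipid, while the matched standards correct for its direct effect on tPA. Washing removes most free enzyme. That leaves the silence of enclosed tPA, which none of our controls tests.

Let's draw a vesicle with all its tPA inside. The enzyme is nearly 70 kDa, whereas the substrate is well under 1 kDa. A sound bilayer should largely exclude this charged peptide, but echogenic liposomes are typically freeze-dried under conditions that disrupt the bilayer and help trap air. If resealing is incomplete, small defects could admit substrate while retaining the protein throughout our wash, though labs have had mixed results on whether substrate really reaches enclosed tPA. The product absorbs at 405 nm wherever it forms, so this vesicle could give 90 units intact and 100 dissolved with no exposed enzyme at all.

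Would initial rates protect us? Only if entry were slow, and a vesicle this small can equilibrate through a few pores before our first reading. We would see straight traces and tight replicates either way. Mostly surface-bound tPA is also plausible, but these numbers cannot distinguish the two arrangements.

We therefore should not certify 10% enclosed and 90% exposed, because that risks greatly understating encapsulation. We should report total activity and state that 90% is measurable without detergent. Before offering any claim about location, we should validate it with an inhibitor too large to pass through small defects, such as PAI-1, at a dose that silences both free tPA and the lysed preparation. Activity that survives in the unlysed liposomes would reveal protected enzyme that our present assay counts as exposed.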